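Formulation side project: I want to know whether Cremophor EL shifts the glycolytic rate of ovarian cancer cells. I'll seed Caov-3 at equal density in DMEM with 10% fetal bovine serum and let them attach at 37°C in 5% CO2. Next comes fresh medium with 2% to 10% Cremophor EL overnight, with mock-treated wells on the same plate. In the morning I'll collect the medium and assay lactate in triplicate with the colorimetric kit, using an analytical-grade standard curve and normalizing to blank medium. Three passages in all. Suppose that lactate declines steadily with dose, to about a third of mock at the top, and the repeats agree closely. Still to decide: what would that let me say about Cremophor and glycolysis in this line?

Let's write down what morning lactate depends on: the number of living cells, the output of each cell, and how long they keep working. We want the middle term, but equal seeding only fixes the first one before treatment, and blank medium corrects for neither cell loss nor injury.

Now we ask what else Cremophor does. At 2% to 10%, we have roughly 20 to 100 mg/mL of surfactant, hundreds of times its critical micelle concentration. It is mild as detergents go, but overnight at these levels it can extract membrane lipids, make cells leaky, halt growth and detach them. The few milligrams per millilitre of serum protein will not buffer that much. If we lost two thirds of the working cells early in the night, we would get the whole result with no change in the survivors' glycolysis. Injury on that scale is quite plausible here, and it would be smoothly dose-dependent and repeat well across passages.

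We also displace up to a tenth of the medium if we add the Cremophor neat. That leaves plenty of glucose and cannot reasonably explain a threefold fall. Finally, the surfactant travels with the sample into the kit, where it could affect the enzymes or dye. The usual sample dilution makes that a lesser concern, and spiking known lactate into medium containing Cremophor would settle it.

So we could say that overnight Cremophor lowers measured lactate per well, but we could not say that it shifts glycolytic rate. The likeliest reading is fewer or damaged cells. To answer our question, we should count viable cells and measure dye exclusion in the sampled wells, and extend the doses down to roughly 0.01–1%. Then, at doses that leave membranes intact, we measure lactate production over two to four hours and divide by viable cell number. A decline that survives those steps would support an effect on glycolysis.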